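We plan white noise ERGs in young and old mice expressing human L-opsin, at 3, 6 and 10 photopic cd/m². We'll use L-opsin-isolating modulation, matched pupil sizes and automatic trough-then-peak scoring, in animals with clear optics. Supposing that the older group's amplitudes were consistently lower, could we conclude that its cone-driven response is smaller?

Best answer: Automatic scoring over several light levels can mislead if a response flips, because the software then measures different waves under the same names. In your strain and luminance range, rhodopsin-isolating stimuli can produce an inverted cone-like trace, almost as large as a true cone response. Evidence across labs is mixed, so check polarity in rod experiments and keep inverted levels apart from rod curves.

That effect requires rhodopsin to be modulated, though, and your stimulus holds its excitation constant. You are driving the cones directly, which gives the usual trough followed by a peak. Score them as planned, compare ages at each luminance, and report a reliable reduction as a smaller cone-driven ERG.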